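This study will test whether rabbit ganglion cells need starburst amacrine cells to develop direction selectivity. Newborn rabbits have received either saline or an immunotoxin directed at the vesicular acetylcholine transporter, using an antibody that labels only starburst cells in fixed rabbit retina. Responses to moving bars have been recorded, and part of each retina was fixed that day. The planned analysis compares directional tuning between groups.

Tuning differences in such recordings arise from everything the conjugate did to the developing retina. Fixed-tissue labeling cannot predict which living cells will take it up and die. Horizontal cells may be lost as heavily as the target, which counts confined to the inner retina would miss.

We will therefore examine all layers in eccentricity-matched vertical sections. After establishing in control rabbits that calbindin labels horizontal cells, we will stain for ChAT, calbindin and a validated ganglion cell marker, and measure thickness with DAPI. Each class will be counted separately by position and morphology.

Loss will equal 1 − (treated density / control density), in cells per millimeter, with one value per animal. We will compare every loss with the starburst loss, report confidence intervals and verify surprises with another marker. Nonsignificance will not count as sparing.

Evidence for this collateral damage is sparse and comes from ferret, so rabbits may differ. If another class is substantially reduced, we will report a treatment effect and leave the starburst contribution open pending a more selective manipulation.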